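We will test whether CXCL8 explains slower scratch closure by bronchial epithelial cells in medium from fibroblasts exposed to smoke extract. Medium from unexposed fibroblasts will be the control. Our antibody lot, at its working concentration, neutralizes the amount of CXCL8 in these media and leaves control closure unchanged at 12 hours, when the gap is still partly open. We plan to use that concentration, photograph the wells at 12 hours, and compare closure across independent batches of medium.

**Choice of dose.** A single antibody concentration can mislead when it impairs the control cells. In Swan-71 trophoblasts given medium from *Brucella*-infected stromal cells, doubling an effective dose of CXCL8 and CCL2 antibodies abolishes rescue and slows control closure.

Our working concentration neutralizes its target without affecting the control. Because the control is still closing at the time of reading, a finished scratch cannot be concealing a delay. Neither loss of a needed baseline nor a reagent side effect is evident, so a dose series is unnecessary.

**Comparisons.** Each batch of exposed and control medium will be tested without antibody, with anti-CXCL8, and with an equal concentration of isotype. We will express closure as the percentage of the starting gap covered at 12 hours, treating each batch as one replicate. Antibody-free control medium will define full recovery.

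**Decision.** Recovery with anti-CXCL8 but not with the isotype will show that CXCL8 contributes. No improvement will mean that blocking CXCL8 alone is insufficient. We will proceed with the one working concentration.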